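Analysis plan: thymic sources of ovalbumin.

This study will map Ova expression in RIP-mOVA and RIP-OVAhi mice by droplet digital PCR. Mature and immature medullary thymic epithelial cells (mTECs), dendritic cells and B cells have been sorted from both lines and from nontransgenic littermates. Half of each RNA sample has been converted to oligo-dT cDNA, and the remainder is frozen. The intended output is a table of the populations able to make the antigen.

Lines will be analyzed separately, because neither a shared promoter nor tolerance experiments establish restriction. Conventional qPCR gives signal only in mature mTECs in RIP-OVAhi, but across antigen-presenting subsets, dendritic cells included, in RIP-mOVA. Antisense RNA is a possible, unproven cause. If polyadenylated, it would enter our cDNA and produce identical droplets.

Unexpected positives will therefore undergo reverse-primer (sense, S), forward-primer (antisense, A) and primer-free reverse transcription. We will report background-corrected S and S/(S+A), and validate assignments by in situ hybridization for sense RNA.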